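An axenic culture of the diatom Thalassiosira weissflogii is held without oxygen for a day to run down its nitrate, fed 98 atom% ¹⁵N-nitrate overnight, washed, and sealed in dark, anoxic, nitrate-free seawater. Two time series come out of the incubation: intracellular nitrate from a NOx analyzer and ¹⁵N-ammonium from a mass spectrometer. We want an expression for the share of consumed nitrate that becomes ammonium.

The analyzer counts both isotopes, while ¹⁵N-ammonium comes only from labeled nitrate. Old nitrate can survive starvation, so the store's labeled fraction, f, may be near 0.5.

Suppose cells consume an amount D and convert a share Y to ammonium. At constant f, they consume fD of labeled nitrate, and excess ¹⁵N-ammonium rises by P = YfD. Therefore Y = P/(fD).

The simple ratio P/D equals Yf, so complete conversion can resemble a half-empty budget. Obtain f by measuring ¹⁵N-nitrate over total nitrate in extracts of washed time-zero cells, and calculate Y before interpreting any shortfall.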